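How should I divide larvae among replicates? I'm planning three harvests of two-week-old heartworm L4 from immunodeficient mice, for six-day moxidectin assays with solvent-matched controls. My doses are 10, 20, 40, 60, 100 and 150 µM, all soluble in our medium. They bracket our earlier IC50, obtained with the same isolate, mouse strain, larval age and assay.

Best answer: Solvent toxicity is the usual worry at such doses, but your matched controls will reveal it.

Replication would be wasted if the range were inherited from animals made vulnerable by artificial rearing. Wheat that resists bunt fungus outdoors can fail in the greenhouse, probably through prolonged chilling. Likewise, stunted cultured L4 give a moxidectin IC50 near 0.3 µM, against roughly 50–65 µM for host-reared ones, so anyone switching must extend the series by two to three logs.

That error needs a cultured reference, and yours came from mice. Keep your range. Run every dose and the vehicle control at each harvest, distributing larvae randomly and evenly among them. Fit one curve per harvest, and summarise the three log IC50s as independent replicates.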